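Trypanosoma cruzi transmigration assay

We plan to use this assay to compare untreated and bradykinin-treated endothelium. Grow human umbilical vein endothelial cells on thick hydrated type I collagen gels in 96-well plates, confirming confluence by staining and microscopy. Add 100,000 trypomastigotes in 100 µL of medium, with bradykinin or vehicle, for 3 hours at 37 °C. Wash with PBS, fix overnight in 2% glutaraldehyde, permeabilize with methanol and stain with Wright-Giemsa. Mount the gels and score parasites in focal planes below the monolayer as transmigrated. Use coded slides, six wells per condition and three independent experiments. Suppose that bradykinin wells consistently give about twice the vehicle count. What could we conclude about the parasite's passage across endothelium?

Interpretation: We could conclude that trypomastigotes cross the endothelial monolayer within three hours and that bradykinin roughly doubles the number crossing under these conditions.

Both groups receive the same inoculum for the same time, coded slides guard against scoring bias, and three independent experiments establish reproducibility. Washing removes free parasites, while focusing through the gel separates those beneath the cells from those attached on top.

Passive settling is unlikely to explain the counts. It would require bare patches or sizeable persistent holes, and the monolayers are confirmed to be confluent. Bradykinin can loosen junctions, but these openings are generally small and transient, and beneath them lies a collagen mesh with no fluid being drawn through it. A barely sinking parasite is far more likely to enter that mesh by its own vigorous movement. Easier passage through loosened junctions would itself be a real increase in transmigration.

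Report the fold change over vehicle with its confidence interval, treating each experiment as one replicate. The counts measure the extent of crossing and leave the route, between or through cells, open.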